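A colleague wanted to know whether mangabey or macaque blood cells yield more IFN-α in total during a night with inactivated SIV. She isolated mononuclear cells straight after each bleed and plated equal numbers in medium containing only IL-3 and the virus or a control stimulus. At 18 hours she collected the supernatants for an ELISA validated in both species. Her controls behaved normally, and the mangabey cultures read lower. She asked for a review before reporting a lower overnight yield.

A low mangabey value deserves a second look when it comes from intracellular staining. Mangabey cells respond within about 2 hours and stop sooner than macaque cells, so if brefeldin A is added late, their interferon has already escaped and the producers go uncounted.

Her measurement, however, was made on the supernatant. Interferon released in the first hours collects in the same medium as interferon released later, so an early burst contributes to the reading. There is no secretion block to mistime, and adding one at 2 hours would trap the very protein she wants to measure. The cells also went into culture promptly, which removes the concern about blood left standing.

She should go ahead with the usual analysis: read concentrations from the standard curve, correct for dilution, subtract each animal's negative control and compare species with the animal as the unit of replication. If that comparison supports the difference, she can report that mangabey cultures accumulated less IFN-α over 18 hours, which is the question she asked.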